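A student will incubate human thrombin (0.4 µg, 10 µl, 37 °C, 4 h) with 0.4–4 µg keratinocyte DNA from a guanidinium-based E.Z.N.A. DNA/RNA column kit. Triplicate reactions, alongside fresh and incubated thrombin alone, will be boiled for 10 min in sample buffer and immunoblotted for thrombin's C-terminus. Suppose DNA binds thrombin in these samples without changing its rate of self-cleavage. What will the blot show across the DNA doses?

The DNA comes from keratinocytes, which contain proteases, and any active enzyme carried over would increase with DNA dose and could imitate stimulated self-cleavage. To do so, however, it would have to survive lysis in concentrated guanidinium, remain on the silica through the washes and elute in active form. This procedure denatures and removes proteins efficiently, so meaningful carryover is very unlikely.

Binding itself will not show on the blot either. Boiling for 10 minutes in SDS sample buffer disrupts noncovalent thrombin–DNA complexes, leaving the protein to migrate and react with the antibody normally.

The blot should therefore look essentially the same from 0.4 to 4 µg DNA, and match thrombin incubated alone. Expect a main band at roughly 36 kDa, or a few kilodaltons lower for the B chain under reducing conditions. Any smaller C-terminal fragments formed by ordinary autolysis over 4 hours will be stronger than in the fresh sample, but equally strong in all incubated lanes, within the scatter of the triplicates. There will be no DNA-dependent band shift or increase in fragmentation.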